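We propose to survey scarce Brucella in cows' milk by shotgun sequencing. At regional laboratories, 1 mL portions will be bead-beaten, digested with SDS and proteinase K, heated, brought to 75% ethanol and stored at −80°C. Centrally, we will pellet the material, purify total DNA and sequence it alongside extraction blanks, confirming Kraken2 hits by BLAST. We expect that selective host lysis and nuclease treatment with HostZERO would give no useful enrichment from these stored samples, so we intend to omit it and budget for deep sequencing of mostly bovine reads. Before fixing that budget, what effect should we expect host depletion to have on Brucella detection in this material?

HostZERO depends on a physical difference between host and microbe. Host cells are opened and their DNA is digested, while bacterial DNA stays protected inside intact envelopes. So the question is whether Brucella still has that protection when your samples reach the central laboratory.

In fresh milk it plausibly would, and freezing or ethanol alone would leave me less certain about how much survives. Here, though, the cells first meet bead beating, SDS, proteinase K and heat. Brucella is small and has a comparatively resistant outer membrane, so some cells might escape the beads, but that whole sequence should open or permeabilise most of them. Milk fat and protein could cushion the treatment, and some organisms will sit inside phagocytes, yet detergent and protease attack those shelters too. I would not count on a useful intact fraction.

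Could anything restore the difference during storage? Nothing will grow or repair an envelope in 75% ethanol at −80°C, and nuclease activity should be negligible there. Released bovine and bacterial DNA should come down together with the debris, with no reason for the bacterial share to be selectively protected. Once resuspended, both would be exposed to the added nuclease. Even if a few intact cells raised the bacterial percentage, you would have discarded most of the target molecules, and a millilitre may hold very few to begin with.

I am therefore fairly confident that host depletion would give no useful enrichment and would probably worsen Brucella detection, potentially turning weak positives into negatives. Go ahead with total DNA purification, omit HostZERO, and budget for deep sequencing of mostly bovine reads as you proposed.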